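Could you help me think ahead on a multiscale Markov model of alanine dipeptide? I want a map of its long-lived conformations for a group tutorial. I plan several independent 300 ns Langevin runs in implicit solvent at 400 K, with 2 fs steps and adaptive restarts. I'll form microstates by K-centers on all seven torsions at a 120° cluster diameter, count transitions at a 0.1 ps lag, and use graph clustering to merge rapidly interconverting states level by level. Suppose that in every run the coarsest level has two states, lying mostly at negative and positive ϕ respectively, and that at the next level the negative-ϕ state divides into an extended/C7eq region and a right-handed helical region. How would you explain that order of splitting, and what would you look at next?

Let's draw the Ramachandran plane and remember that our clustering merges whatever exchanges quickly, so the last boundary left marks the slowest exchange. Changing the sign of ϕ means passing through sterically crowded geometries, particularly near zero. Moving from extended/C7eq to the right-handed helical region mainly requires turning ψ over a much lower barrier. At 400 K, we would roughly expect nanoseconds for the first and tens of picoseconds for the second.

Could clustering on seven torsions have blurred this? The two peptide bonds stay mostly trans, while the three methyl rotors multiply the microstates without saying much about the backbone. A 120° diameter is coarse, so some cells will straddle boundaries. But to spoil our map, they would have to short-circuit the basins or make the groups follow methyl angles. Instead, every run recovers recognisable ϕ and ψ regions, so the blurring is probably confined to their edges.

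We should also consider the 0.1 ps lag. Coarse cells retain memory over that interval, and recrossings make the model's kinetics too fast. That can matter considerably for absolute lifetimes, but is unlikely to reverse two processes separated by an order of magnitude or more.

So we can read the order as a real hierarchy of barriers, with the ϕ sign change slowest and ψ rearrangement within negative ϕ next. For the tutorial, we would colour each level over a ϕ/ψ free-energy map, reweighted by the model's stationary populations because of the adaptive restarts. Then we would see whether positive ϕ divides into C7ax and left-handed helical regions, and whether the extended state divides into C5 and C7eq/polyproline II, checking whether any finer split is just a methyl rotamer. Before quoting lifetimes, we would count the actual ϕ crossings and increase the lag until the implied timescales level off.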